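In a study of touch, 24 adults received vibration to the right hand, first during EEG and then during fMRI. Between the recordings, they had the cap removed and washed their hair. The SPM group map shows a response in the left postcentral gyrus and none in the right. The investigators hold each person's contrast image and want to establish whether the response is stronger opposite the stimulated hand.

The cap came off before scanning, and the importance of that follows from how the images form. Write a participant's mean intensity at a voxel as M = aB, where B is its ordinary brightness and a is the fraction left by nearby EEG equipment. SPM retains voxels exceeding 80% of the global mean in every volume. With cables on the head, a can fall far enough to fail that rule. Since the group mask is the intersection of individual masks, one failure leaves cortex untested.

Multiplying by G / M, with G the average mean image, would replace each person's attenuation with roughly the group's. Here no EEG equipment was present, so a = 1 for everyone and there is no such attenuation to correct.

The standard analysis therefore applies. After the usual quality checks, average each contrast image within anatomically matched left and right hand areas, giving L and R. Form d = L − R and calculate t = mean(d) / (SD(d) / √24), with 23 degrees of freedom. A reliably positive difference supports the expected contralateral dominance.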